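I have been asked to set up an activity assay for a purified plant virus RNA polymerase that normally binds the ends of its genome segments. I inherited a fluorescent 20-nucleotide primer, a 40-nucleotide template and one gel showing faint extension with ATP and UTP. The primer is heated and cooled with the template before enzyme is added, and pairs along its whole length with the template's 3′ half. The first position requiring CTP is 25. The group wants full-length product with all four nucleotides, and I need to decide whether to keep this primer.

Faint extension in a partial mix makes me pause. When a polymerase grips a single-stranded template end and the primer pairs with only two or three bases, the protein dictates where that primer can sit. A primer reaching past the base in the +1, or incoming nucleotide, site can work weakly and then fail when the NTP matching that base is supplied, probably through competition. The evidence is limited, but in that setting I would try a shorter overlap.

My substrate, though, is a preannealed duplex of 20 base pairs. The template end is already paired when the enzyme meets it, so the primer does not have to find a few bases held inside the protein. I will keep the primer and optimize as usual.

First, I will anneal it with a slight excess of template and check on a native gel that little free primer remains, since unpaired primer lowers the fraction extended.

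Second, I will titrate enzyme against a fixed amount of duplex with magnesium and all four NTPs. No-enzyme and no-NTP lanes will show the starting material and reveal any degradation.

Third, I will take a time course, quench in formamide and EDTA, and heat the samples before running a denaturing gel with size markers.

Fourth, I will check the register by withholding CTP. Product length is primer length plus the last template position copied, minus the overlap. That predicts 20 + 24 − 20 = 24 nucleotides at the stall, and 40 with the complete mix. Faint bands just above the stall could be misincorporation.

Finally, I will divide full-length signal by total lane signal and choose conditions where that fraction rises linearly with time. If the yield stays low, I will look at salt, magnesium and enzyme quality. I have no reason to trim the pairing.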